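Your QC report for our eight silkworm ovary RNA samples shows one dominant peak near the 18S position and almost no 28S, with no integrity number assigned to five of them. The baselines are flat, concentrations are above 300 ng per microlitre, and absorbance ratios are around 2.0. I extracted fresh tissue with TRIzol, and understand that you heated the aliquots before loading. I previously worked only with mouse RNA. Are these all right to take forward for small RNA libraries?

Yes, I'd take all eight forward. That is the normal appearance of heated silkworm RNA. In most insects the 28S rRNA has a natural cut, called the hidden break, and its two halves are held together by base pairing. Heating separates them, and both run close to the 18S, giving one dominant peak. The integrity algorithm expects the two peaks you know from mouse, so disregard both the missing scores and the three it assigned.

The flat baselines are the useful evidence here. Degraded RNA would show a broadened main peak and a smear towards smaller sizes. If you need confirmation for your records, we can rerun one or two aliquots unheated, which should restore the 28S peak, but there is no need to wait for that or re-extract.

You have plenty for most kits, which take roughly 100 ng to 1 microgram of total RNA. Avoid any extra column cleanup unless it retains RNAs below 200 nt.

For the libraries, select inserts of about 18 to 35 nt, because ovary piRNAs run at roughly 26 to 30 nt and a narrow miRNA cut would lose them. Their methylated 3′ ends also ligate less efficiently, so a protocol with randomised adapters and PEG is preferable if piRNAs are your interest.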